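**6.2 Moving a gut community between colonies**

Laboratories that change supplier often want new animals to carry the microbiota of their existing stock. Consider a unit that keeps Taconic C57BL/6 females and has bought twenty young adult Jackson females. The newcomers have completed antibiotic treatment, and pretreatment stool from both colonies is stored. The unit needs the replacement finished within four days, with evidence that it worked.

Cage every newcomer continuously with one untreated, age-matched Taconic female. Expect donor-like stool after about a day. Gavage, whether faecal or caecal, requires around a week and would miss the deadline.

Demonstrate replacement by sequencing: variants characteristic of donors should be present and native variants scarce. Bacterial numbers recover unaided, well ahead of composition, so they cannot establish engraftment.

Test any other donor–recipient direction in its own pilot. Antibiotics do not guarantee that a successful gavage will work in reverse, and whether co-housing overcomes such failure is unknown.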